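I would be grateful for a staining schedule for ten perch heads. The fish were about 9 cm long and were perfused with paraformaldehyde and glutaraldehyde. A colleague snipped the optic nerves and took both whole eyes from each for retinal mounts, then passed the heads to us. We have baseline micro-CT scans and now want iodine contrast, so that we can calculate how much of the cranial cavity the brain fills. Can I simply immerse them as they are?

Yes, you can. Fish heads need extra preparation when they still contain their lenses, which load with iodine, harden the beam and can falsely darken the neighbouring brain. Your lenses left with the eyes, so ordinary immersion is right. Keep the braincases closed, because stain reaches the brain of a fish this size within days.

1. Prepare 1% iodine with 2% potassium iodide (w/v) in water.
2. Put one pilot head in 50 mL and stir at room temperature. Exchange the solution every day. Budget for four days, treating that as a first estimate.
3. Scan the head at every exchange, holding the settings constant.
4. Image air and water under those settings, and convert each grey value g with HU = 1000 × (g − g_water)/(g_water − g_air).
5. Align each scan with its baseline and give it a routine check for artefacts.
6. Place line profiles through the olfactory bulbs, telencephalon, cerebellum and medulla, keeping clear of the ventricles.
7. For each region, record the steepness of the edges, the mean difference between brain and cavity, and the interquartile range inside the brain. Expect that range to climb as iodine arrives and then ease.
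8. Finish when the slowest region has distinct borders, high contrast and a range that has begun to fall. A dip in the middle of a profile may mean that more time is needed, although myelination also affects its shape. Avoid soaking longer than necessary, since the front of the brain can overstain.
9. Stain the other nine heads on that schedule, then scan them and segment the brain and cavity. Divide brain volume by cavity volume.
10. Report regional shrinkage as 100 × (initial width − final width)/initial width.

Take particular care over that last step. Unbuffered iodine may reduce widths by roughly a sixth, which would make the brain appear to fill much less of the cavity. That figure is only loosely established, so rely on your own measurements.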